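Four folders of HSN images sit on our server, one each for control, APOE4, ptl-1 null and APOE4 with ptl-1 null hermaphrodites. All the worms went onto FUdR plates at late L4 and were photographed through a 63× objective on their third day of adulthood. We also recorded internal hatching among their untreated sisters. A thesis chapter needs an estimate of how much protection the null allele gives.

These images arise from axons that mostly grew correctly, after which some became kinked or elongated in adulthood. Meanwhile, the null allele independently makes somas look larger and dimmer. It follows that path is the better gauge of protection. For each folder, calculate p = abnormal proximal axons / scored axons, counting surplus 90° turns, unusual 45° runs and anterior hooks. Protection is p(APOE4) minus p(combined). This population measure has limited support, so trust it only if p parallels the sisters' hatching records. Tabulate blebs, beads and losses separately, since they appear unreliably, and confirm losses with Nomarski optics.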